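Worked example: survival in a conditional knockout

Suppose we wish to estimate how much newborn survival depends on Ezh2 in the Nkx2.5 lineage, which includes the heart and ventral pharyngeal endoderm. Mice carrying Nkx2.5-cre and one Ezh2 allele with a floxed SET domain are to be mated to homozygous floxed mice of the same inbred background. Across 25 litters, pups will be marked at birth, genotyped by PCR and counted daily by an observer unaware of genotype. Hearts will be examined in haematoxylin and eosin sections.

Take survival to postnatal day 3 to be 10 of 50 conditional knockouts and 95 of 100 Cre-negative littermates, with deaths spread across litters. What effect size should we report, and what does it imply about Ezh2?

Survival is 20% in knockouts and 95% in controls, and no single bad litter explains the gap. Could Cre itself be responsible, given that the controls lack it? It would have to kill most carriers, yet Nkx2.5-cre mice are ordinarily viable and fertile, like the carrier parents here. The cross also supplies roughly 50 Cre-positive heterozygotes, in which such lethality would be obvious.

We therefore report a survival reduction of **75 percentage points** (rough 95% confidence interval 63 to 87, treating pups as independent), or a survival ratio of 0.21. On this background, most newborns need functional Ezh2 in the Nkx2.5 lineage to reach day 3.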